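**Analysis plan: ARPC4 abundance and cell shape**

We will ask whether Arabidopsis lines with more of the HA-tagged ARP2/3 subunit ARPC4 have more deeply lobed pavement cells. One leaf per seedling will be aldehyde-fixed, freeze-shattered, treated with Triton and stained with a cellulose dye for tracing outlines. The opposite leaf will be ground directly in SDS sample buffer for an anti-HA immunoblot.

A hasty assessment would wrongly dismiss the HA values as lowered by detergent washout. That loss is expected when tagged ARP2/3 is immunostained in pavement cells without pre-fixation in the crosslinker MBS. Here, HA is measured in a total extract of an unwashed leaf, and the Triton-treated leaf supplies only wall outlines.

We will use ordinary aldehyde fixation as planned. We will normalize each HA band to total protein, average cell circularity for each seedling, and examine how the two measures relate across lines.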